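A precision score in zebrafish gene editing is meant to identify good guide RNAs, by dividing exact edits by all edits. One guide modification suppresses faulty products, so the score improves with no detectable gain in exact ones. The general point is that an intervention can flatter a fraction by shrinking its lower half.

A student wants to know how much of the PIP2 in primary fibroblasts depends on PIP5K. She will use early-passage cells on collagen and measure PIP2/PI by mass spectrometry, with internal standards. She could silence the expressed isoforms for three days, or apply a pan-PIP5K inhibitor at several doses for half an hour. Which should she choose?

Her readout is also a fraction whose lower half might respond.

| Part | Editing | Fibroblasts |
|---|---|---|
| Intervention | Modified guide | Prolonged silencing |
| Quantity wanted | Yield of exact edits | PIP2 per cell |
| Denominator | All edits | PI |
| Error if it shrinks | Unchanged yield looks improved | Depleted PIP2 looks maintained |

Silencing PIP5Kα and PIP5Kγ together can lower PI in viable epithelial cells. The evidence is narrow, so in fibroblasts this is a possibility to test. The remedies also differ: editors can simply divide by all sequencing reads, whereas replacements for PI, such as protein, may be too noisy to reveal a 20% loss.

She should choose the inhibitor, which gives PI less time to change, and confirm with a second compound. At every dose, she should compare PI over its internal standard with identically seeded controls, keeping PIP2/PI only where the confidence interval excludes a shift that matters. If she also tries silencing, a flat ratio cannot support compensation until PI passes that test. Without stable PI or a precise substitute, she should report that arm as undetermined.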